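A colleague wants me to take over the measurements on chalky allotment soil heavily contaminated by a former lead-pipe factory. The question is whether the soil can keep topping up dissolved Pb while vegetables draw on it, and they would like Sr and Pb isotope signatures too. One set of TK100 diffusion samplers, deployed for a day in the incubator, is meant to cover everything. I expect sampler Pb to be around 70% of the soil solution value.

A quick report would call that strong resupply, when Chelex might give a ratio near 0.2 and suggest the opposite. TK100 reads some three to ten times more Pb in heavily contaminated soil, and the gap holds even in calcareous soil, so the chalk is no reassurance. The resin probably frees sorbed Pb by acidifying its surroundings, though method or run offsets may contribute. Staying below a ratio of 1 wouldn't exclude mobilization.

I therefore need two sets of DGT samplers. First I'll put Chelex and TK100 in a stirred, pH-buffered Pb standard and correct any calibration error, so that I don't accuse the resin of an analytical fault. Then I'll pair triplicates on the soil for 24 hours at 24 °C, measure pH at each face, and divide each DGT concentration by soil solution Pb. A gap accompanied by acidification at TK100 would support Chelex, though it wouldn't prove that value true.

I'll base the resupply estimate on Chelex and give TK100 the combined isotope work, with column purification for Sr.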